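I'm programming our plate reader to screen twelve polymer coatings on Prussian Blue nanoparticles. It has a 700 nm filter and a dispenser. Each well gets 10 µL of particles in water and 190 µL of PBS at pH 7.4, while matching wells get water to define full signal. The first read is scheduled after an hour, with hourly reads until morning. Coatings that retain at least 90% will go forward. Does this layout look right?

Change what defines full signal, or you could reject every good coating. Contact with pH 7.4 buffer moves the band to shorter wavelengths and cuts absorbance by something like 20% in seconds. That is a reversible spectral change, with real breakdown following over hours, but it is enough to put intact particles below your cutoff when they are compared with water wells.

Equilibrate the PBS and reader to the assay temperature. Program the instrument to dispense, mix and read well by well, or in small groups, so that each well is measured within a minute of receiving buffer. Subtract PBS-only blanks, then score each well as 100 × its current absorbance / its own immediate absorbance. Your 700 nm filter is fine provided you use it for both.

Add several reads in the first few minutes, and extrapolate back to dispensing for any coating that fades fast. Limit evaporation and confirm the final pH. The initial step may differ among coatings, so no common correction factor will do. The water wells should only tell you whether each preparation is stable in water.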